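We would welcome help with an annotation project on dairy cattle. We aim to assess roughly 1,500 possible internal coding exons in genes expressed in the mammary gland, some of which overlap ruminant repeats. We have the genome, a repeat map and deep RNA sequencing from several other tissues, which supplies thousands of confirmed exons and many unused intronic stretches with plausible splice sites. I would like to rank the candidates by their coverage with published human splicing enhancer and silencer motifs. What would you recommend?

Your motifs are human and your exons are bovine, so let your confirmed cattle exons choose the score. In human internal coding exons, comparing motif coverage with the flanking introns beats exon coverage alone. It reaches about 70% accuracy on balanced sets of mostly ancient exons with fixed splice sites and repeat-free unused stretches, gaining roughly ten points for silencers and a few for enhancers. Whether cattle share that gain isn't established. If they do, your plan would discard useful evidence.

1. Assemble confirmed exons and unused stretches from genes well expressed in your sequenced tissues. Match them for splice-site strength, length and repeat class. Repeats deserve care because, in humans, unused antisense Alu repeat segments of 80 nucleotides or more pass the silencer cutoff on average.
2. Keep sequences of at least 46 nucleotides whose adjoining introns are at least 126.
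3. Extract each on the sense strand and remove 3 nucleotides from both ends.
4. Extract 100 intronic nucleotides on each side, omitting the 20 immediately before the exon and the 6 immediately after.
5. Scan with the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers. For each list, record the fraction of positions covered in the exon, De, and in the two flanks together, Di.
6. Calculate the contrast, (De − Di) / max(De, Di), setting it to zero if both fractions are zero.
7. On held-out sequences, compare four predictors: De, Di, the contrast, and a logistic regression on De and Di. Use the area under the ROC curve, which measures how often a real exon outranks an unused stretch.

If the flanks contribute nothing, keep your exon-only ranking. Otherwise, take the best predictor, fit its cutoffs by cross-validation on the cattle data, and apply it to the mammary candidates.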